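At a glance, I'd take a well-fitting crystal model as proof that the ligand was unchanged. But a bound quinoline N-oxide can move its oxygen onto carbon, probably under the X-ray beam, while the original structure still fits tolerably.

I'd likewise credit an antioxidant for a shrunken peak of the radical DPPH, although a watery chromatography gradient reduces some radical by itself and can exaggerate the activity. Both procedures seem to do chemistry that nobody ordered.

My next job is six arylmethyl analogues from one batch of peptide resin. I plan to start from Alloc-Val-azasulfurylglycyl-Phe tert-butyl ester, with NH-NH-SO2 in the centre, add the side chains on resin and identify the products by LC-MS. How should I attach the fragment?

Activation is my beam or gradient, the step that could alter a sensitive molecule. My counterpart to the N-oxide or radical is the sulfonyl-bound hydrazide NH. Probably through its deprotonation, these acids can transfer mostly their first residue, so I'd be collecting Alloc-Val chains. That loss precedes measurement, and gentler analysis couldn't rescue it.

I'll therefore keep the fragment whole by putting Fmoc on that nitrogen, using Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4). After TFA cleavage of the ester, I'll couple with acid, DIC and HOBt (1.25 equivalents each) and cap. Piperidine will then remove Fmoc while sparing Alloc, ready for tetraethylammonium hydroxide and each bromide (3 equivalents apiece).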